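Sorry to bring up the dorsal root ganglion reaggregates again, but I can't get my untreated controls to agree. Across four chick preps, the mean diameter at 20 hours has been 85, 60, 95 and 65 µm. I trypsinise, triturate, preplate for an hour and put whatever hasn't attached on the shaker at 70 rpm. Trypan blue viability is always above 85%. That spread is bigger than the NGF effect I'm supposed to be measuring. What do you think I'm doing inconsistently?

My best bet is the number of cells going onto the shaker. You don't mention counting after preplating, and both yield and attachment vary between preps, even with good viability. I'd check these in order:

1. Seeding density may be drifting. Count after preplating and use a fixed concentration and volume, say 0.3 million viable cells per ml, in identical wells.
2. Preplating may leave different proportions of non-neuronal cells. Standardise embryo stage, ganglia per dish, dish type and the collection rinse, since vigorous rinsing dislodges attached cells.
3. Dissociation may vary. Excess trypsin strips adhesion molecules, while leftover clumps seed large aggregates. Use single-use trypsin aliquots, a timed digestion and a fixed number of trituration strokes.

Next time, seed one prep at half, normal and double density. If that reproduces your 60 to 95 µm spread, density is probably the explanation. Photograph the wells at time zero to reveal clumps, and plate a spare aliquot for TuJ1 staining to check the neuronal fraction.

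Some variation will remain, so split every prep between control and NGF, ideally in triplicate, and analyse paired differences with the prep as your replicate. A consistent NGF effect can then show up despite a shifting baseline.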